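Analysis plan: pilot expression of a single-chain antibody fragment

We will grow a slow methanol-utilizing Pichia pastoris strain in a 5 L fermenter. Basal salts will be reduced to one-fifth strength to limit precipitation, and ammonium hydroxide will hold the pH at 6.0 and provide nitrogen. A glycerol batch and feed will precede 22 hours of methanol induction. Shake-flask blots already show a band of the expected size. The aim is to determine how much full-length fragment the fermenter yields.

The medium will receive 5 g/L ammonium chloride before pH adjustment and inoculation. Starting ammonium comes from neutralizing phosphoric acid, so diluting the recipe lowers it from roughly 350 to 70 mM, the nitrogen in only 12 g/L of dry cells. The controller follows acidity and may not maintain this reserve. The supplement adds about 100 mM.

We will not wait for a low reading. In unsupplemented medium, proteolysis can start abruptly and remove all the product between daily samples.

From the glycerol feed onward, we will assay ammonium and freeze supernatant every three hours, supplementing further if ammonium heads toward depletion. Yield will be defined as full-length fragment on reducing gels, because disulfides can hold cleaved pieces together. A band that appears and later disappears will be scored as degradation, and the peak in intact product will set the harvest time.

The dose rests on limited process experience, and nitrogen starvation is an unproven explanation. If our time course shows degradation despite ample ammonium, we will try shorter induction and lower biomass.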